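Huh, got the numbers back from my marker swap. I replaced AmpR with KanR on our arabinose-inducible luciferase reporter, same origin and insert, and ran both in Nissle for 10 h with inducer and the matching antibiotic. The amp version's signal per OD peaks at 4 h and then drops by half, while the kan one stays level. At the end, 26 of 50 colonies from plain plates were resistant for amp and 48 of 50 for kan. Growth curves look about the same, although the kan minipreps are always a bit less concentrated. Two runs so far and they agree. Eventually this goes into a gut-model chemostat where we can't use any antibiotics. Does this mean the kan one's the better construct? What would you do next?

The kan version is better under selection, but that doesn't show it will be better in your chemostat. Your 52% retention matches the halved signal nicely. Beta-lactamase clears ampicillin within hours, letting plasmid-free cells grow, while kanamycin stays active. But the kan plasmid may also be cheaper to carry, even with similar growth curves, since it makes no beta-lactamase and the miniprep yields hint at fewer copies. That advantage could persist without antibiotic.

Next I'd wash both strains and passage them without antibiotic, with and without arabinose, in triplicate. Dilute 1:1000 daily for five days, giving about 50 generations. At 4 h, 10 h and then daily, patch 100 colonies from plain plates and measure signal per OD in a freshly induced sample.

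- If kan keeps its lead, lower burden is the likely reason. If the gap closes at 10 h, selection was responsible.
- If loss occurs mainly with arabinose, expression burden is driving it, so reduce induction or weaken the ribosome binding site.
- If it also occurs uninduced, add stabilisation, such as a partition locus plus Axe/Txe, or complement an alr/dadX or dapA deletion from the plasmid.
- If signal falls while colonies stay resistant, sequence the reporter for inactivating mutations.

For a run lasting weeks, I'd start building a chromosomal insertion now, provided single-copy signal is bright enough. If it isn't, Nissle's native pMUT plasmids make stable multicopy backbones.

Nissle and many gut bacteria also consume arabinose, so check induction in your actual chemostat medium, where depletion or glucose repression could mimic plasmid loss.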